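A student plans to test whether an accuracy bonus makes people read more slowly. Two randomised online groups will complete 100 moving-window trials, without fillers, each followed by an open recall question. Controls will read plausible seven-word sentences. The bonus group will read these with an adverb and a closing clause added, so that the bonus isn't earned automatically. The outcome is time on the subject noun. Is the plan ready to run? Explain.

Model answer. The comparison assumes that one component of a task is unaffected by how much surrounds it. Where people pace themselves, that is unsafe, because a change to the whole can alter the pace throughout. Readers might, for instance, see a longer mask and ration their time, although this account hasn't been tested.

Here the extra material accompanies the bonus. Its effect, known from observation, is to shorten reading times, so a bonus that really encourages care could appear useless or seem to cause rushing.

The plan therefore needs revising. Unchanged words can be read about 25% faster in lengthened sentences, even when they precede the additions and recall becomes harder. Total length must match for any region to be comparable. The student should use the extended sentences in both groups, keep the 100 trials and recall questions identical, and vary only the payment.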